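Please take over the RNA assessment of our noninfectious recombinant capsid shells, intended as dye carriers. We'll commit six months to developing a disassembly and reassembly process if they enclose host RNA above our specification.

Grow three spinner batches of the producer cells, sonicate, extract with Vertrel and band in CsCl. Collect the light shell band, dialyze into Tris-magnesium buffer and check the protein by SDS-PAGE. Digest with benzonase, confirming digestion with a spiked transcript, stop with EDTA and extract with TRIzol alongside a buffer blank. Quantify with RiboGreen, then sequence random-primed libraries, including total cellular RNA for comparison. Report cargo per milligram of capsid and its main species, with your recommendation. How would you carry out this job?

Six months of work would hang on the word "enclose", so I want to know what else could deliver RNA to the TRIzol tube. Free RNA is unlikely, since it is far denser than shells in CsCl and the spike checks its digestion. Reagent contamination should appear in the blank. Heavily loaded shells could band lower and be missed, but that doesn't matter if the light band is the product.

What troubles me is that surviving benzonase shows only that RNA is protected by something. Vertrel should remove most membranes, and CsCl should strip or separate most ribosomes. However, protein-rich host particles can band near empty shells, at roughly 1.3 g/mL. Vaults, if these cells make them, are one candidate, being large, mostly protein and associated with small RNAs. Any RNA sheltered by such particles would be counted as cargo.

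Would the checks reveal this? The naked spike would still disappear, the blank would be clean and all three batches would agree. A minor host protein could be faint on the gel or run beneath a capsid band, yet carry enough RNA to breach a tight specification. Enrichment over cellular RNA would even resemble selective packaging. I can't say contamination is more likely than true cargo, but it is plausible, and its remedy might be just another purification step.

I would run your workflow with two additions. First, I would process matched cells lacking capsid expression, collect the same density fraction even without a visible band, and compare RNA amounts and species per cell equivalent. Second, because expression could itself alter host particles, I would immunocapture shells from any batch above specification, alongside an irrelevant antibody, and check whether protected RNA follows the capsid. I would recommend reassembly development only if RNA per milligram of captured capsid still exceeds specification. If it separates from the shells, I would be fairly confident that better purification is the right investment.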